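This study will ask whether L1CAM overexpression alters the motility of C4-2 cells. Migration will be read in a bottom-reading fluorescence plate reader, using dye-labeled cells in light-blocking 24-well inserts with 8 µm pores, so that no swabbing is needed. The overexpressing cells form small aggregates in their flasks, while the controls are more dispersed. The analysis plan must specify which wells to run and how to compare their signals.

The primary analysis will use two protocols in parallel. These cells cross less than controls in a dense, longer assay and more in a sparse, shorter one, and detecting them by fluorescence does not remove that dependence. Reading dense wells early is no substitute, since the reversal is known for lower density and shorter time combined.

One set of inserts will receive 2 × 10⁵ cells and be read at 16 hours. Another will receive 2 × 10⁴ and be read at an early time, chosen by piloting both lines for signal clearly above background. Blank-corrected signals will be converted to cell numbers with a standard curve for each line. Each protocol will yield its own ratio of L1CAM cells to matched controls.

Discordant ratios will prompt a comparison of both densities at one time, followed by early and late readings at one density if the discordance disappears. Any claim about individual motility will require single-cell tracking. We will report one direction if the protocols agree, and otherwise both ratios as a condition-dependent effect.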